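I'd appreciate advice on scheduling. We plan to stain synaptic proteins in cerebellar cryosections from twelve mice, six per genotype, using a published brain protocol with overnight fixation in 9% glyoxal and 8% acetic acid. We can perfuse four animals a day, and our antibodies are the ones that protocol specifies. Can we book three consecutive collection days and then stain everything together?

Committing a whole cohort to someone else's recipe makes me ask where it was developed. Additives can behave differently in a new tissue, and then every replicate inherits the damage. In mouse heart, your mixture shrinks the fibers and ruins N-cadherin staining, which is why heart work should start with plain 3% glyoxal in PBS.

That trouble requires a move to a tissue the recipe doesn't suit. You are applying a brain method to brain, where acidified glyoxal is effective, with its own antibodies.

Book the three days. Take two mice of each genotype daily, give all the same fixation time, and stain the sections in one batch. Keep the 9% glyoxal and 8% acetic acid as written.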